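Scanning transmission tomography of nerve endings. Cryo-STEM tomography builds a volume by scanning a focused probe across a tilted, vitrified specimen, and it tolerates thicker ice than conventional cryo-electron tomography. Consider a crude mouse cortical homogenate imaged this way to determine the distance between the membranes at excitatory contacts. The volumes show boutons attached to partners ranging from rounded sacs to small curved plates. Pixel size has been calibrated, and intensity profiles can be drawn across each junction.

The mixture of sacs and plates indicates two populations. A sac is probably a sealed postsynaptic compartment, which usually keeps nearly native spacing, a little over 30 nm. A plate is an open remnant, whose cleft can approach 40 nm despite a convincing postsynaptic density. This difference lies in the specimen, so it biases a combined average on any microscope, however well calibrated.

Use the depth of the volume to establish whether each partner closes completely, and set doubtful cases aside. Only then draw profiles, keeping the membrane landmarks fixed. Give sacs and plates their own means, and take the plate-minus-sac difference in each independent homogenate. The sacs thus provide a control with the same history.

Adopt the sac value as native once it agrees with intact synapses imaged with matching settings. If both populations disagree with that standard, review the medium, source tissue and profile settings. The effect has been little replicated and may vary with isolation conditions, so rely on whether your own differences repeat.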